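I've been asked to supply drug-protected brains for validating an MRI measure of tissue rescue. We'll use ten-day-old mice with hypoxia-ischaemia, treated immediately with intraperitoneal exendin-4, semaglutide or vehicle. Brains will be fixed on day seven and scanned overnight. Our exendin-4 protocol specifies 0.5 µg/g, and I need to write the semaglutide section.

Scanning anaesthesia would be the usual worry, since it can alter injury, but these brains will already be fixed.

What bothers me is how easily I could paste one agent's number under another's name. Different agents have different working ranges, and a borrowed condition can make a capable one look inert. Clinical Candida isolates suffer this in a medium chosen for their host cells: they barely form invasive filaments and seem harmless, while the reference strain performs well.

Exendin-4 would be my reassuring reference. Meanwhile, my second "protected" group might have no protection at all, and we could blame the scan for missing a rescue that wasn't there.

The specific hazard is blood sugar. Injured pups can tolerate 0.5 µg/g of exendin-4 yet become quickly and persistently hypoglycaemic on that much semaglutide, with more deaths. That is probably why its benefit disappears. I'll pilot one injection of 0.25 µg/g with 2 mg/g glucose by mouth, alongside vehicle plus glucose. I'll read blood glucose in injured pups beforehand and at 30 minutes, 2 hours and 24 hours, and adopt the regimen only if levels hold, deaths don't rise and histology confirms protection.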